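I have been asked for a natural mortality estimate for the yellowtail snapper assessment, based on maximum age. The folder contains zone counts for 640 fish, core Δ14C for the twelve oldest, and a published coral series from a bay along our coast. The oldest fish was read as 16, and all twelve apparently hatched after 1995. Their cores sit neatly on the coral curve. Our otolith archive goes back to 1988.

Mortality will scale roughly inversely with maximum age, so I need to trust that 16. The neat match only helps if our fish record the same level as that colony. If the coral runs 5‰ high while Δ14C falls 2.3‰ annually, matching fish are about two years older than counted. My 16 becomes 18, and my mortality estimate is over a tenth too high. Runoff into the bay cannot tell me the direction, so I have to measure it.

I will pick 25 to 30 archived adults across sites and three decades, mill their otolith edges about 0.2 mm deep, and date each sample to the midpoint of its formation. Regressing Δ14C on date gives me a line to compare with the coral in slope and level. The age error from matching is approximately −(coral − edges)/|slope|.

Then I will shift all counts by zero to three years either way and see which shift minimises squared core residuals from my line. If neighbouring shifts nearly tie, both go into the mortality calculation. I must also confirm that the juveniles live in the water those edges represent.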